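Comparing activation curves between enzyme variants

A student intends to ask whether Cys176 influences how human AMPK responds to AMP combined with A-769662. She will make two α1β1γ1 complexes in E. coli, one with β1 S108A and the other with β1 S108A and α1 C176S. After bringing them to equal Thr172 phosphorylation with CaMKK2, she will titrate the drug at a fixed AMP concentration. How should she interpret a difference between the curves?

The standard analysis expresses each rate relative to the same enzyme's rate without drug and then compares the fitted curves. It requires that the preparations have no other difference that affects activation.

Untreated bacterial AMPK with serine at β1 position 108 can break that requirement. Wild-type arrives substantially phosphorylated there, while C176S has no detectable phosphate. The phosphate stabilises the drug pocket, so the mutant can appear defective until phosphorylation is matched.

Here both complexes have alanine at position 108. Neither can carry phosphate at that position, during expression or during CaMKK2 treatment, and Thr172 phosphorylation is already equal by design. There is no reason to add a Ser108 blot or another matching step.

The student should assay equal amounts of enzyme in the linear range, with AMP and solvent held constant. She should fit maximal activation and the half-maximal concentration wherever the curves approach a plateau, repeating with independent preparations. A reproducible difference can then be reported as an effect of C176S in the S108A background.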